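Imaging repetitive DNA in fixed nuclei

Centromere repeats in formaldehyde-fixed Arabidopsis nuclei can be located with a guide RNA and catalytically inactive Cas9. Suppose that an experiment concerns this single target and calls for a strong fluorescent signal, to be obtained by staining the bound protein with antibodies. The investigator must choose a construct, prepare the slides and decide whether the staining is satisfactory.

The main choice is the number of ALFA tags on dCas9. Although diminishing returns might be expected, minibody and secondary antibody give a signal, relative to tracrRNA, that is almost proportional to tag number between three and twelve. By contrast, inserting GGGGS linkers among six N-terminal tags has no measurable benefit.

1. Prepare dCas9 with six tags at each terminus (6+6). It yields about twice the relative signal of 3+3 and five times that of one tag. Dividing the tags between the ends contributes about 15%, probably by easing crowding. Include linkers, since a linker-free 6+6 has yet to be validated.

2. Prepare 3+3 for comparison, and check both proteins on a gel. Assemble equimolar ribonucleoproteins with Atto550 tracrRNA, and include a no-guide control.

3. Wash slides in 0.2% Triton X-100 in Tris-HCl (pH 9.0) for 30 minutes at 37°C. Apply the ribonucleoprotein, wash and post-fix as in standard CRISPR-FISH, then block with 4% BSA. The pre-wash and block may or may not be essential.

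4. Apply anti-ALFA minibody, a nanobody fused to rabbit Fc, at 1:500. Wash, then apply anti-rabbit Alexa 488 at 1:100. Each incubation lasts one hour at 37°C. This pairing matters, because directly labelled nanobody shows no obvious brightening from one tag to 3+3, though the eye could miss a gain.

5. Image at identical exposures. Record green, red and background separately, because a loss of red can inflate the ratio.

The scaling cannot be assumed for other species, live cells or low-copy targets. Twelve tags at each terminus also seem to give weaker centromeres and higher background. This assessment is purely visual, and impaired labelling, poor protein or a lower molar dose could each account for it.

If the ratio rises chiefly because red drops, re-purify or use 3+3. If green roughly doubles with stable red and background, use 6+6.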